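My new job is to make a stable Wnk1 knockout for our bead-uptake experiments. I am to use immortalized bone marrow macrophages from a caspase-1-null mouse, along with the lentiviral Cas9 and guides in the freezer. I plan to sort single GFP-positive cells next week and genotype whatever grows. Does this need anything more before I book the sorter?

I know that Wnk1 is troublesome in this cell type when the NLRP3–ASC–caspase-1 pathway is complete, since cloning then recovers no nulls. But my cells have no caspase-1, so that barrier is already gone, and ordinary editing and cloning work. I have no reason to change parents or arrange for floxed mice. At about one null per five clones, thirty clones should give me a handful. I'll book the sorter, proceed as planned, and verify the candidates by sequence and blot.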